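An ecologist would naturally assume that more "plant pathogen" DNA in a pot of grass means more threat to the grass. Yet the category covers parasites of any plant, and a rise can come mostly from one fungus that probably lives on moss.

Similarly, calipers placed around a small mouse cheek tumor also grip muscle, and can report a substantial volume where hardly any tumor exists. Both measurements collect more than their names admit, and so exaggerate the thing of interest.

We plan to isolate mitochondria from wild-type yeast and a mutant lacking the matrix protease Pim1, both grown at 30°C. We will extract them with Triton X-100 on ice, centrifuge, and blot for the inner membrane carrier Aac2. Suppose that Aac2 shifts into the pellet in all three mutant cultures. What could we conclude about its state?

Here too, a broad total stands for one ingredient.

| Total | Intended target | Other contributor |
|---|---|---|
| Pathogen reads | Grass pathogens | Probable moss parasite |
| Caliper volume | Tumor | Muscle |
| Pelleted Aac2 | Resistant aggregates | Possibly membrane remnants or loose assemblies |

The shift could overstate aggregation, and by itself shows only reduced extractability. In cells depleted of the related protease LONP1, sonication largely releases the membrane protein COX2, while aggregated matrix proteins stay insoluble. For yeast, this is a suspicion to test.

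Split each detergent lysate and sonicate half before spinning, starting with eight 5-second pulses on ice. Centrifuge both halves at 20,000 × g for 15 minutes. If the mutant's excess survives, aggregation is supported. If it disappears while a known aggregate stays pelleted, report Aac2 as detergent-insoluble but sonication-sensitive.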